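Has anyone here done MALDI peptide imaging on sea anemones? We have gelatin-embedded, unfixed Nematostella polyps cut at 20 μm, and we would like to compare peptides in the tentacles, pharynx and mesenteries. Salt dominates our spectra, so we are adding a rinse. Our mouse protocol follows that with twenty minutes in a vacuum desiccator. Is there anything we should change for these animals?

I would test supercritical CO₂ drying alongside your desiccator. Thin, watery tissue can tear as a rinse evaporates, most likely because menisci pull on its pores, however gently you dry it. Supercritical fluid has no meniscus.

Dip slides in ice-cold 150 mM ammonium acetate (10 s) and pure isopropanol (30 s). Crucially, they must reach the critical point dryer wet and be covered there with isopropanol. Introduce bone-dry liquid CO₂ slowly (90 s), continue at normal flow (30 s), and flush out the alcohol (4 min or until gone). Stay above 31 °C and 1200 psi for 4 min, then lower the pressure gradually to 550 psi with the heat on before venting. Apply 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation, and finish in an 85 °C humidity chamber containing 1 ml of 5% acetic acid (225 s).

This rests on qualitative experience with planarians. Score neighboring anemone sections for cracks, peptide intensity and signal beyond the tissue edge. If they survive the desiccator, keep using it.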